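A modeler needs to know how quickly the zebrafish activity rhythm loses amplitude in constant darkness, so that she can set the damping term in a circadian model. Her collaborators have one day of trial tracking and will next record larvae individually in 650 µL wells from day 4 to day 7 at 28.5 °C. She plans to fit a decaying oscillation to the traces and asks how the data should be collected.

A well holding salt mass m in volume V has concentration m/V. Evaporating a fraction f makes this m/[V(1 − f)]. Daily refilling restores V but repeats the swing, and any resulting weakening of behavior would be fitted as clock damping. Constant concentration requires keeping f near zero.

Therefore, fill the wells, dry their rims, and seal with optical qPCR film throughout. Exclude wells with bubbles, which disrupt tracking. These larvae tolerate sealing despite the oxygen concern. Salt's effect on behavior is unproven, so compare sealed and refilled siblings before interpreting the decay.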